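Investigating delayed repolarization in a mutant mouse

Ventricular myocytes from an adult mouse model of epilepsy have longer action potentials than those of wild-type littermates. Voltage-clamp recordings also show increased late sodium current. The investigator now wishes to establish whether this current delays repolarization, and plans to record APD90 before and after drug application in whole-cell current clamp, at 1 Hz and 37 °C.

Most investigators would reach for 30 µM ranolazine, reasoning that its IKr block hardly matters in mice. Yet this treatment prolongs mouse APD90 while suppressing late current, probably through other targets. Its failure to shorten the action potential cannot show that late current is unimportant.

Test the hypothesis with 10 µM eleclazine, which is more selective, and treat both genotypes. Expect wild-type cells to shorten too, because basal late current appears to influence normal repolarization. Shortening in mutants is therefore not automatically a disease-specific rescue.

Compute 100 × (drug APD90 − initial APD90)/initial APD90 for every cell and compare genotypes. Include triangulation (APD90 − APD25) and vehicle recordings of equal length.

Establish inhibition at the same concentration by pulsing from −120 to −20 mV for one second at ten-second intervals. Remove the background measured after N-methyl-D-glucamine substitution for sodium, then express the charge between 350 and 800 ms per unit capacitance.

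These expectations rest on sparse evidence from young adult males. Use pilot recordings to size the effects, and do not extend them to humans.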